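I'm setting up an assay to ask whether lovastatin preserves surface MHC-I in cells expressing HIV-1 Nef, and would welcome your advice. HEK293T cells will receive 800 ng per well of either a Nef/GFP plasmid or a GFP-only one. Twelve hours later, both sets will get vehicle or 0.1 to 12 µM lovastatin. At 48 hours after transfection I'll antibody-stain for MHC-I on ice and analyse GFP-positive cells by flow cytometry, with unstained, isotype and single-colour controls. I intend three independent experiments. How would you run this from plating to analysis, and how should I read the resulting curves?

Your cells will spend 36 hours in lovastatin, long enough for the top doses to cause some rounding and slower growth as prenylation falls. Could that imitate rescue? General toxicity should affect both transfections, and your GFP-only cells receive every dose, so it would show in their curve. With dead cells gated out, it is unlikely to produce a Nef-specific recovery, and the design is sound.

Plate roughly 150,000 to 200,000 cells per well in 12-well plates, and transfect the next day at about 60 to 70% confluence. Add drug at twelve hours, keeping solvent constant. At 48 hours, lift cells gently with EDTA and pool them with any floaters. Stain with a titrated anti-HLA-A/B/C antibody, such as APC-conjugated W6/32, for 30 minutes on ice, then wash and add a viability dye. Collect about 10,000 live, single, GFP-positive cells, using the same GFP window throughout.

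Plot median MHC-I fluorescence against log dose for both plasmids, then the Nef to GFP-only ratio at each dose, treating each experiment as one replicate.

With vehicle, Nef should put that ratio clearly below one. If lovastatin preserves MHC-I, the Nef curve will climb towards a fairly flat control curve. Proportional shifts in both indicate a Nef-independent effect, convergence through a falling control is not rescue, and an unchanged ratio means no protection over this range. Fit an EC50 only if the response reaches a plateau.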